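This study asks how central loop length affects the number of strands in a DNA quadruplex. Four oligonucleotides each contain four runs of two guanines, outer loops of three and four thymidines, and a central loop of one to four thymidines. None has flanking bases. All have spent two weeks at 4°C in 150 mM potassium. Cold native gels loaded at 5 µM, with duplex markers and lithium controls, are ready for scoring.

Bands trailing the unfolded position will initially be scored as unassigned. Both multimers and anticlockwise chair monomers migrate there, so scoring by position could mistake a change of fold for a change of strand number.

Assignments will rest on four measurements.

1. Imino spectra at 400 µM will count towards a monomer if several of eight peaks exceed 12.0 ppm, and towards a multimer if nearly all fall below 11.7 ppm.
2. Immediate, complete signal loss in D2O will indicate a monomer, and overnight retention a multimer.
3. DNA and potassium will each be lowered tenfold in separate samples. Peaks gaining relative intensity will be attributed to monomers.
4. Hysteresis at 5 µM, measured at 295 nm and 0.2°C per minute, will indicate association. Reversibility alone will not establish a monomer.

Because association rises with concentration, multimers detected by NMR will not be assumed to explain gel bands. The two-nucleotide central loop is the likeliest slow monomer, but that expectation has little evidence behind it and will be checked by two-dimensional NMR.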